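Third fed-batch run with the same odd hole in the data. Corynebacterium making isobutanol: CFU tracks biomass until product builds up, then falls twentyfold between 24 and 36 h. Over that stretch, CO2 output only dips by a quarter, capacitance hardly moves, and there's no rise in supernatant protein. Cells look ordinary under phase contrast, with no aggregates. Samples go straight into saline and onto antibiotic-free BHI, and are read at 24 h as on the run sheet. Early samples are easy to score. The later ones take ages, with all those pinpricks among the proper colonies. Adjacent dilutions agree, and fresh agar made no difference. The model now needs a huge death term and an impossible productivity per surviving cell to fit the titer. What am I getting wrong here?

You're probably counting slow recovery as death. Those pinpricks are likely isobutanol-injured cells that resumed growth late, with more still invisible at 24 h, while CO2, capacitance and supernatant protein all indicate a largely intact, active population. Adjacent dilutions would share that undercount.

1. Reincubate any remaining plates, bagged against drying, and mark new colonies daily, pinpricks included. Allow five days initially, stopping after two days without new colonies. Check each sampling time separately, since the delay may grow with exposure.
2. Restreak several pinpricks. Normal growth indicates temporary injury. If they stay small, identify them to distinguish variants from contamination.
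3. If final counts remain low, compare saline with BHI as the diluent and check membrane integrity with propidium iodide, since cells can keep producing without forming colonies.

Meanwhile, drop the CFU-derived death term and refit using capacitance for biomass, with product inhibition. Amend the run sheet once you know when the counts level off, and recheck that endpoint for each new strain.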